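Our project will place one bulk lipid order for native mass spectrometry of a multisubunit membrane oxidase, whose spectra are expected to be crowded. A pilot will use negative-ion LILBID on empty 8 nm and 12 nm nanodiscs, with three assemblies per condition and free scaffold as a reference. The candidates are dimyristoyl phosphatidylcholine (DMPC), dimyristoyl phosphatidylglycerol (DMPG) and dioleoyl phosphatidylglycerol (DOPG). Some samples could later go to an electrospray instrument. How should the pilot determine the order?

The two phosphatidylglycerols on this list have different chains, and they will not behave as one anionic class. By peak width, DOPG leaves about 20 lipids per scaffold on 12 nm discs, much like phosphatidylcholine, while DMPG leaves approximately half as many as DMPC. Longer or more unsaturated tails likely help keep phosphatidylglycerol attached. Choosing the neutral lipid to minimize sticking would therefore pass over the narrowest peaks.

**Sample acceptance.** Each assembly must be homogeneous by size exclusion. Scaffold trimers or tetramers in its spectrum will count as evidence of poor assembly, and that batch will be replaced.

**Acquisition.** We will load 30–50 µM discs in 50 mM ammonium acetate at pH 6.8. Laser energy will be stepped up until monomeric scaffold with distinguishable lipid adducts is visible, then locked for the whole pilot.

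**Calculation.** For each assembly, we will express the monomer's full width at half maximum in daltons, subtract the width of the corresponding free scaffold, and divide by the lipid mass. This count reflects the breadth of the distribution. The centroid shift will supply the mean.

**Comparisons.** The primary contrast is DMPG against DMPC at equal disc diameter. Size is secondary, as the 8 nm discs keep just a few fewer of each dimyristoyl lipid. DOPG will be reported separately.

**Transfer to the oxidase.** A small loaded preparation will show whether the narrowing carries over. We will also assay activity and confirm the oligomeric state, both of which can depend on the lipid. Before any oxidase goes to electrospray, we will compare replicate empty DMPG and DMPC discs on that instrument.

**Purchase rule.** We will order DMPG for the LILBID work, reverting to DMPC if the oxidase requires it or already gives resolved peaks in it.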